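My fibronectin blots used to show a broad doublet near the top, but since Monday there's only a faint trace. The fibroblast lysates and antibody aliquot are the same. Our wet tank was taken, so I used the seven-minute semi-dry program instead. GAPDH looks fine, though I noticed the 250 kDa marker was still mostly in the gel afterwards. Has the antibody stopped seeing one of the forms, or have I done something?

It's almost certainly the transfer, and your antibody is probably fine. Fibronectin chains run at about 220 to 270 kDa, so if the 250 kDa marker stayed in the gel, they did too. GAPDH, at 36 kDa, transfers easily in seven minutes. Losing recognition of one form would also remove one band rather than fade both.

For the next run, I'd do the following:

1. Use a 6% gel, or a 3 to 8% Tris-acetate gel, since large proteins escape more easily from loose gels. GAPDH may run at the dye front on 6%, so normalize to total protein or vinculin.
2. Borrow a wet tank if you can and return to your old settings. Otherwise, 30 V overnight at 4°C in Tris-glycine with 10% methanol and 0.05% SDS is a good starting point. Overnight use may also be easier to negotiate.
3. If you're staying with semi-dry, select the high molecular weight program or extend the run to 10 to 15 minutes, within the manufacturer's limits. With conventional buffer and a standard blotter, try 15 to 20 V for 45 to 60 minutes, keeping the stack well wetted and watching for overheating.
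4. Use PVDF, activated in methanol, and leave the very top of the gel attached so that you don't trim away any fibronectin.
5. Before blocking, stain the membrane with Ponceau and the spent gel with Coomassie. Most of the 250 kDa marker should now be on the membrane, with sample bands visible beside it.

If the large proteins transfer well but the signal remains faint, try an unthawed lysate aliquot with fresh reducing agent, since unreduced fibronectin is a dimer of around 500 kDa that barely enters many gels. Only then would I replace the antibody.

Don't quantify the blots made since Monday, because GAPDH can't correct for selective loss of large proteins. Rerun those samples together once the doublet is back.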